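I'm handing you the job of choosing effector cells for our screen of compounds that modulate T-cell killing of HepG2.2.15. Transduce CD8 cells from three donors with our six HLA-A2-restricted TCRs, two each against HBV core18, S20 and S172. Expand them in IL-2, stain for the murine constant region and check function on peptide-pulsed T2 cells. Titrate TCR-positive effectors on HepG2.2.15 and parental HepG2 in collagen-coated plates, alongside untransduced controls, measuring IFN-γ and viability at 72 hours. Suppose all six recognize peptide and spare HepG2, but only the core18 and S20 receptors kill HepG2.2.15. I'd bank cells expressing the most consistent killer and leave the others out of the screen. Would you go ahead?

The result needing explanation is that both S172 receptors recognize pulsed T2 cells yet fail to kill HepG2.2.15. Pulsing loads HLA-A2 from outside, often at high density, whereas the hepatoma line must make, process and present the epitope itself. Poor processing, a sequence difference from its genotype D virus, or insufficient receptor avidity could each produce this pattern. Distinguishing them would matter for a claim about S172 as a therapeutic target, but all three leave those receptors unsuitable for this screen.

A second risk is that the successful effectors kill for the wrong reason. Donor T cells can be alloreactive, IL-2 expansion can encourage nonspecific killing, and introduced receptors can recognize self peptides. However, parental HepG2 shares the target's HLA type and is spared, while untransduced cells control for background killing of HepG2.2.15 itself. Titrating by TCR-positive cells also keeps transduction efficiency from deciding the ranking.

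Viability could mislead if surviving T cells contribute signal or if cytokines merely slow target growth. Effector signal would tend to hide killing, so it is unlikely to create a false winner. Some cytokine contribution is possible, but it would still be part of the antigen-dependent response, and the accompanying IFN-γ measurements help interpret it.

Finally, a very strong killer could saturate the assay and conceal enhancers. The planned titration already shows which effector ratios give partial killing, and selection is for consistency. Using one receptor limits how far hits can be generalized, but that is a reasonable trade in a primary screen.

I would go ahead as planned, banking cells expressing the most consistent core18 or S20 receptor and leaving the others out. The risk of a misleading choice appears low, and confidence is high because selection uses the same target and function as the screen.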